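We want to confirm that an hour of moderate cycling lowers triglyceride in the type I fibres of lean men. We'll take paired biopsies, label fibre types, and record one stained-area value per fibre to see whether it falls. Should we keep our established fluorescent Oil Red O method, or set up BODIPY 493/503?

Using a stain to follow a shrinking store raises the question of whether it sees all locations fairly. Uneven detection can assign a widespread loss to one place. Oil Red O does this in muscle, making depletion look peripheral where BODIPY shows it centrally too, perhaps because background conceals droplets.

That mistake requires splitting the fibre into regions, and you will take a single value from each. Both dyes detect whole-fibre type I depletion under your conditions, so keep Oil Red O. Mount each man's biopsies together, apply one threshold, measure at least 13 type I fibres per biopsy, and compare the paired means as usual.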